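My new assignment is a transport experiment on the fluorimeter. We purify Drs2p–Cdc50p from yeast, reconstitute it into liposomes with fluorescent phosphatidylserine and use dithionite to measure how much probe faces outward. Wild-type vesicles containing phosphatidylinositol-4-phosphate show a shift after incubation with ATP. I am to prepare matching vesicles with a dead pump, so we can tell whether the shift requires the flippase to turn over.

These vesicles have to contain as much complex as the active ones, so my choice of mutant matters most. D560N is the familiar option, but losing that phosphorylation site can drastically cut expression of Drs2p and Cdc50p together. Reconstituting the usual eluate volume would give me nearly empty liposomes. They would also lack whatever accompanies the complex, and would not control for leakiness caused by inserted protein.

E342Q suits the job better. It stalls at dephosphorylation, stays with Cdc50p and is recovered as abundantly as wild type. It should still become phosphorylated, which is acceptable because I only need to stop cycling.

There is no dependable fold figure for the aspartate mutant's deficit, and I should check my own strains anyway. I will do small parallel purifications and quantify both subunits against diluted wild type, loading by culture volume. Dividing our standard culture volume by the mutant-to-wild-type yield ratio tells me how much to grow. Then I will reconstitute at matched protein-to-lipid ratios, confirm incorporation and compare the ATP-dependent shifts.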